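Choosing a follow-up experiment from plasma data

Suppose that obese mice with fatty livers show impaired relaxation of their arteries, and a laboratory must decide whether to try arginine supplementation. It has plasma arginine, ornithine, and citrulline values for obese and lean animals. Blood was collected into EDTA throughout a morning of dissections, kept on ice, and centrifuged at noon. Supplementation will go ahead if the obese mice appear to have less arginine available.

The usual approach is to calculate global arginine bioavailability, arginine/(ornithine + citrulline), and compare group means, but this assumes that nothing changed in the tubes. Mouse blood iced for about two hours can yield plasma with less than 20 µM arginine and more than 150 µM ornithine, however clean the draw. Arginase is the likely cause. The index, normally around 0.8 on chow, can then drop below 0.1. Because liver injury raises plasma arginase, even equal waits could create an apparent deficiency in the obese group.

Examine individual animals for very low arginine, high ornithine, and a roughly preserved sum. Do not apply a fixed correction, since samples change unevenly, or treat these values as circulating concentrations without validation.

Base the decision on a fresh collection. Centrifuge each EDTA sample immediately, quick-freeze the separated plasma, record the elapsed time, and store it at −80°C. Deproteinize promptly on thawing, and then recalculate the index.

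The artifact rests on preliminary evidence. To gauge it locally, divide blood from several animals per group between immediate separation and the longest original hold.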